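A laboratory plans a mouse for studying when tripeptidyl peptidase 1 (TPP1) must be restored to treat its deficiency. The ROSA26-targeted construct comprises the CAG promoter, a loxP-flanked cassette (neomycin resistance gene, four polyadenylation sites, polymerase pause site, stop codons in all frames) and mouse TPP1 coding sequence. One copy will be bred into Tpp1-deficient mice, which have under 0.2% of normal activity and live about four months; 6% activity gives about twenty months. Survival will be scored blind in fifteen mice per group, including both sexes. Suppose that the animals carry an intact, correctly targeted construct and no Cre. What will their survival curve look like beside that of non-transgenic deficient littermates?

The main thing to weigh is whether the stop cassette is tight enough for a disease in which so little enzyme helps. CAG is a strong promoter, and TPP1 can pass from one cell to another, so a leak that would be invisible with a reporter might matter. As a rough estimate, you would need around 1% of normal activity in the brain to shift survival clearly. If the unblocked construct made ten times the normal amount, that would require about a thousandth of its full output.

However, your cassette places several barriers in series. A transcript must escape four polyadenylation sites, with a pause site assisting termination. Even if each let through a tenth, only roughly one transcript in ten thousand would survive, although the sites need not act independently. That survivor would then carry a long leader with upstream reading frames and stop codons, so ribosomes would rarely reach the TPP1 start codon. Functional leak should therefore lie well below transcriptional leak, and probably within the existing background of under 0.2%. Cryptic splicing around the cassette could bypass these barriers, but nothing you describe suggests it.

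I also considered loss of the cassette. Without Cre, loxP sites do not recombine at a meaningful rate, and a single targeted copy avoids the rearrangements and position effects of random arrays. Disrupting one ROSA26 allele should not itself affect lifespan.

You should expect the two survival curves essentially to overlap, with the same disease onset and a steep decline around a median of four months, and no long-lived group approaching twenty months. Fifteen mice per group could miss a shift of a few days, but would readily reveal meaningful rescue. Brain TPP1 activity in the uninduced carriers should likewise be indistinguishable from that of their deficient littermates.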